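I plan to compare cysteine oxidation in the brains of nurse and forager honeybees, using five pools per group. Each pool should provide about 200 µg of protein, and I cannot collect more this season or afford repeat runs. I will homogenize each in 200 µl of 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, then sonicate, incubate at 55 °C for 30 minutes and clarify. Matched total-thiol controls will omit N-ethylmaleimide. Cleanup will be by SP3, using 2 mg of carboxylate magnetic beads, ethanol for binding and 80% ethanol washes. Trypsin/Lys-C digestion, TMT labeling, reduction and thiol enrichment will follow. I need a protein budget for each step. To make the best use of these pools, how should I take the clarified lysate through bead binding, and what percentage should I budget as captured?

Two milligrams of beads for 200 µg of protein gives the usual tenfold excess, and about 1 µg/µl is a comfortable concentration for aggregation. SP3 tolerates both detergents at these levels, so precipitating first would only add losses.

The MES is less standard, and it is tempting to raise the pH before binding. But my blocked samples still contain a large excess of N-ethylmaleimide, which reacts more readily with lysines as the pH rises. That could cost them cleavage and TMT sites while sparing the total-thiol controls, distorting the very ratio I want. Quenching with DTT risks reducing oxidized cysteines while some alkylator remains. Since capture is driven mainly by solvent-induced aggregation, I expect it to work at pH 6, and the washes can remove the reagent.

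The controls also affect the budget. Once a pool is homogenized in N-ethylmaleimide, it cannot supply an unblocked aliquot. If the controls come from these same pools, I must divide the tissue first, ideally into left and right brain halves. That leaves about 100 µg per arm, with volumes and beads halved. Nurse and forager lysates may also contain different amounts of protein, but the bead excess should absorb modest variation.

For each full 200 µl of clarified lysate, I will add the 2 mg of rinsed, drained beads, disperse them, and add 200 µl of absolute ethanol to reach about 50%. I will mix for ten minutes at room temperature, collect on the magnet, wash three times with 80% ethanol, and digest on the beads without letting them dry hard. Because the pools are irreplaceable, I will first run expendable tissue through both buffer versions and measure recovery. I will also keep the binding supernatants until I have peptide yields.

I will budget 80% captured, meaning 160 µg per pool or 80 µg per half, with digestion and elution losses counted separately. I am fairly sure of the procedure, but that percentage is a planning allowance until the trial gives me a measured one.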